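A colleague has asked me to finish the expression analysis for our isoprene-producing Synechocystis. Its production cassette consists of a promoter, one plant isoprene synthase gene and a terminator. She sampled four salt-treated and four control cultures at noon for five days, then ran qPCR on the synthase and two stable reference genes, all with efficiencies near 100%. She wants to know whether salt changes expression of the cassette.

Genes sharing an operon can respond to stress in different directions, so trouble arises when one is made to represent the others. This cassette holds just one gene, and she measured it. Her assay therefore covers the whole question, and the ordinary calculation applies.

I'll subtract mean reference Cq from synthase Cq in each sample, then take control ΔCq minus salt ΔCq for each day's log2 fold change. I'll plot those values with confidence intervals based on the replicate cultures and report them as the cassette's response.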